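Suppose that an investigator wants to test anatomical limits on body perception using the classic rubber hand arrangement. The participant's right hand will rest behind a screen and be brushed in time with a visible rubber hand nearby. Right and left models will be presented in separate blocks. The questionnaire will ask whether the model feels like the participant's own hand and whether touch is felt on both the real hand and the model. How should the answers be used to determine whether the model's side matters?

The usual approach is to average the answers into one illusion score, which can hide a change if only one of them responds to the manipulation. This happens in the supernumerary hand illusion, where the real hand remains visible. There, a wrong-sided model lowers ownership while ratings of touch on both hands stay high. As a matter of arithmetic, averaging an item that falls with one that holds steady halves the apparent drop.

The dilution has not been established with the brushed hand hidden, but separate scoring costs nothing and should be used here too. Give each participant an ownership score and a touch score for each block, and designate ownership as primary before collecting data. Keep both models in the same place near the brushed hand, since a left model at the felt position of the hidden left hand can itself feel owned.

Report the touch ratings on their own. Then subtract left-model ownership from right-model ownership for each participant, test the differences against zero, and judge the effect of side from that result.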